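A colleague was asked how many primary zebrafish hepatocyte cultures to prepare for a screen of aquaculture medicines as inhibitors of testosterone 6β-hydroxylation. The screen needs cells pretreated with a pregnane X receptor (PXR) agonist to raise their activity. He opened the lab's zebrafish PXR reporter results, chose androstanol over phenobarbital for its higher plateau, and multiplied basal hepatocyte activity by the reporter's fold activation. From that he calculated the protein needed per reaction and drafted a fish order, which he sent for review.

Hold the order, because both the inducer and the projected activity depend on treating reporter height as enzyme yield. A reporter gives a fair guide to effective concentrations, but its fold activation does not transfer to hepatocytes, and even the order can reverse. Millimolar phenobarbital can produce about twice the 6β-hydroxylation that androstanol does, although fish lack the constitutive androstane receptor. That difference alone would roughly halve the cells required. Faster steroid clearance in hepatocytes is a plausible but untested reason, and the supporting evidence is sparse enough to warrant a small pilot.

1. Split one hepatocyte preparation among vehicle, an androstanol series centred near 20 μM, and a phenobarbital series from 0.1 to 3 mM. Stopping at 100 μM would miss most of phenobarbital's effect.

2. Treat for 48 hours and check viability. If androstanol performs poorly, try replenishing it to see whether depletion contributes.

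3. Wash out the inducer so that it is less likely to interfere with the enzyme assay. Measure the 6β product on its own, under conditions linear in time and protein.

4. Fit v = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the midpoint and n is the slope. Choose the treatment with the highest activity in healthy cells, and carry forward the rate measured at that dose.

5. Calculate milligrams of protein per reaction as P/(v × t). Here v is in pmol/min/mg, t is the incubation time in minutes, and P is the uninhibited product, in picomoles, needed to keep strongly inhibited samples quantifiable.

6. Multiply by the number of reactions, including controls, and divide by the protein recovered per culture. Convert cultures to fish using the lab's usual yield and allowance for losses.

If the screen later changes substrate, repeat the pilot, because the size and order of induction depend on the reaction measured.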